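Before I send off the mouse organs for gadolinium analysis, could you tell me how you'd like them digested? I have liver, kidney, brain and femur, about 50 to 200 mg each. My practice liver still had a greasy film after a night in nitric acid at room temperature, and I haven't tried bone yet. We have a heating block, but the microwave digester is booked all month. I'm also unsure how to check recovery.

I'd use hot nitric acid followed by hydrogen peroxide, and your heating block is fine for all four tissues. The greasy film is undigested fat, which cold acid barely attacks. Assuming the analysis is by ICP-MS:

1. Record wet weights in tubes rated for the temperature, such as polypropylene digestion tubes. Scrape the femurs clean and treat the marrow consistently. Handle controls and brain first, with clean tools, because kidney can carry far more gadolinium.
2. In a fume hood, add 2 mL of concentrated trace-metal-grade nitric acid and leave overnight, loosely capped. Bone will fizz but dissolves readily.
3. Warm gradually to 90 to 95 °C and hold for two to four hours, until the brown fumes subside. Keep the tubes vented and don't let them dry.
4. Cool, add 0.5 mL of 30% peroxide dropwise, let the foaming settle, and reheat for an hour.
5. Make up to 10 mL with ultrapure water and record the weight. The solution should be clear and colourless or pale yellow when cold.

If liver or brain stays greasy, repeat the heating with another 1 mL of acid, then peroxide. For anything still resistant, ask whether the analytical lab can finish it by microwave.

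These digests need roughly another fivefold to tenfold dilution to reach 2 to 3% acid, but let the lab do that so the brain signal isn't diluted away. Flag the femurs, since calcium suppresses the signal and calls for an internal standard and often extra dilution.

To check recovery, spike untreated tissue of each type in triplicate before adding acid, ideally with your actual agent at the expected level. Include unspiked tissue and three reagent blanks, and aim for 90 to 110%. Also spike a finished digest: low recovery in both points to matrix suppression, while low recovery only in the early spike points to preparation losses. Try all this on spare liver and femur before committing the study organs.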